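**Study guide: losses caused by handling**

A hasty reader of weak CD11b staining would say that the macrophages carry little of this surface protein. But if they were freed from their dish by long, warm Accutase digestion, the enzymes probably cut some away. An enzyme-free harvest provides the comparison.

Even a reputedly gentle procedure can remove the thing being measured.

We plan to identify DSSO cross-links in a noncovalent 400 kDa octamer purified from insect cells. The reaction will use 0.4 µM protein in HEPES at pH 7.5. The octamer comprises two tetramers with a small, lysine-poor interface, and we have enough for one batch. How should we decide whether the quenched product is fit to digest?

The obvious candidate is a native gel, so match the parts.

| Macrophages | Octamer |
|---|---|
| Exposed CD11b | Small interface |
| Supposedly mild digestion | Supposedly mild electrophoresis |
| Marker reads low | Assembly may read low |
| Enzyme-free harvest | Gel-free size measurement |

The mechanisms differ, since the gel cuts nothing. DSSO possibly weakens a contact without bridging it, allowing the halves to drift apart during the run. Tetramer bands could therefore cost us a batch that is octameric in solution.

Let size-exclusion chromatography decide. Choose a column resolving 200, 400 and 800 kDa, and run treated and untreated protein at similar concentrations in physiological buffer. Digest the peak that matches the control, and discard the batch only if too little intact material is recoverable. Accept sparse links between tetramers, which this interface could give even after a successful reaction.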